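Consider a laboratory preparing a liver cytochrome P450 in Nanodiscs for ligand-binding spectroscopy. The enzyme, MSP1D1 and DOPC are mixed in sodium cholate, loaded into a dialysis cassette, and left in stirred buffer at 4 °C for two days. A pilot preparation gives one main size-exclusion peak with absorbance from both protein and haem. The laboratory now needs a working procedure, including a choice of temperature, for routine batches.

A hurried decision to warm and shorten this preparation would leave cholate behind and put the enzyme at needless risk. Brief assembly at about 30 °C is appropriate when methyl-β-cyclodextrin takes up the detergent. That capture is fast, and cold lipids apparently cannot rearrange quickly enough, even above their phase transition. Here the cholate leaves through a dialysis membrane over many hours. The rapid step is absent, and DOPC is fluid at 4 °C, so the ordinary cold procedure is suitable.

1. Dry the DOPC to a thin film and remove residual solvent under vacuum. Dissolve it in buffer containing about two moles of cholate per mole of lipid, mixing until clear.
2. Cool the solution and add scaffold and enzyme in the proportions used for the pilot. Keep enough cholate present to hold everything in solution, commonly around 20 mM.
3. Let the mixture equilibrate on ice for about an hour.
4. Transfer it to a cassette with a cutoff near 10 kDa. Dialyse at 4 °C against several hundred volumes of detergent-free buffer, changing the buffer at least three times over two days.
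5. Recover the sample and centrifuge it cold to remove aggregates.
6. Run size exclusion in cold, detergent-free buffer, recording absorbance at 280 nm and at the haem band near 417 nm.
7. Examine the fractions by gel electrophoresis and pool those containing both enzyme and scaffold. Confirm that the enzyme is intact from its reduced carbon monoxide difference spectrum.

If a later batch gives a broad or early peak, examine the usual causes, which include excess lipid, inaccurate scaffold concentration and aggregated starting enzyme. Small preparations spanning several lipid-to-scaffold ratios will show whether the proportions need adjusting. Nothing in the pilot calls for a different temperature.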